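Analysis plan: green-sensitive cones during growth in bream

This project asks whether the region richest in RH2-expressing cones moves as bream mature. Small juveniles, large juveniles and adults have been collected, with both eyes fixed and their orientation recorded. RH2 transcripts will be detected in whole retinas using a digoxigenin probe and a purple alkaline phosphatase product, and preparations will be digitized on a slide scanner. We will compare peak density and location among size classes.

Densities will come from one unhybridized retina per fish. Chromogenic detection still requires harsh hybridization steps, which appear to dislodge photoreceptors. Counting purple cells could therefore give low values, and uneven damage could pass for a peak that migrates with age.

The opposite retina will be stained to identify the RH2 cone type. Intact patches from all regions will be scored within each size class, because expression may change with growth.

On the unstained mounts, double-cone pairs will be counted through focus in about 200 systematic random frames, with a target coefficient of error below 0.1. Pair density is count over frame area in mm². Provided RH2 is confined to double cones, its density equals that figure if one member is consistently positive, or twice it if both are. Peaks will be compared after Gaussian smoothing at the grid spacing.

Loss is not well documented across ages, so stained-to-morphological density ratios will be reported by region and class. Wherever morphology cannot distinguish the positive cones, we will map staining in several fish and flag the densities as likely too low.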